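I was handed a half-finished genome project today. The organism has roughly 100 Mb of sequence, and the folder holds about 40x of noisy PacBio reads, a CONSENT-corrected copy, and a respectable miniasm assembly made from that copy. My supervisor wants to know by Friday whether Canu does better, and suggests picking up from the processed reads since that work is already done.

I need to go back to the raw file for Canu. Letting CONSENT stand in for its correction could cost me a third of the sequence and up to about thirtyfold in NGA50, however respectable miniasm looks. A quick toy genome or simulation could hide that and pick the wrong winner. I'll also try miniasm on uncorrected reads and polish afterward, since correction sometimes breaks up its contigs too. The evidence is narrow, so I'll let assembled length, contiguity and base accuracy on our own data decide.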